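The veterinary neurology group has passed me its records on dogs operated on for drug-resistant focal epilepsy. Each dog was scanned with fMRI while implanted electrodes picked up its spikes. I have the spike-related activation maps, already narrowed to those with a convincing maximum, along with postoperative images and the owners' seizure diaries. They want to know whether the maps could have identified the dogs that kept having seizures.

I shouldn't predict relapse just because the maximum survived. Signal drops out around implanted contacts, which can demote the real source to a lesser cluster, and the surgeon may have taken exactly that one.

I'll predict relapse only where the cavity missed every significant cluster, and compare those maps with ones whose peak was excised. Maps with a surviving peak but some activation removed get their own rows and no prediction.

The human evidence is slim and inconsistent, and dogs may differ, so I'll also merge the groups and see whether false alarms increase.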